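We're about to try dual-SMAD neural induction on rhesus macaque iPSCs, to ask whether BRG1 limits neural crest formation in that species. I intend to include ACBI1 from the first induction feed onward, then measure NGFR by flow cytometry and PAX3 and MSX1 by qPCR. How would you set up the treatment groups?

Adding a fast degrader at induction is customary, but it can miss a fate change. In some human stem cell cultures, crest and dorsal markers rise with a day's pretreatment and stay flat without it. Macaque timing isn't established, so compare vehicle, day −1 and day 0 starts, dosing throughout, by day 9 PAX3/MSX1 qPCR. Keep pretreatment if it works better, and drop it for that readout if both respond equally. If neither responds, blot for BRG1 loss. With room for only one treated group, start 24 hours early and keep dosing.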